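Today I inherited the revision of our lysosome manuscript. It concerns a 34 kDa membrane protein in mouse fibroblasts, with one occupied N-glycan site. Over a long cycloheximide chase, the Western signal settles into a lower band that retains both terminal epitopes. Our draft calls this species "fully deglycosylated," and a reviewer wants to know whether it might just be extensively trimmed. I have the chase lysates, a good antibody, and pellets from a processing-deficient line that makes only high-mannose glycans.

Most people would put a PNGase F digest next to the chase sample and accept a match. That was my first thought too, but a match is only persuasive if a protein with one sugar would have failed to match.

Endo H lets me test exactly that, because it leaves the innermost GlcNAc behind. I nearly dismissed the idea, as 0.2 kDa out of 34 seems hopeless. However, bands move according to bound SDS, conformation and charge as well as weight, and that lone sugar can hold such a membrane protein noticeably above the PNGase F product.

First I'll solubilize the processing-deficient pellets, using 1% SDS at room temperature to avoid heat aggregation. Then I'll split the extract three ways, for no enzyme, Endo H and PNGase F. The last tube gets nonionic detergent beforehand so that SDS won't inhibit the enzyme. Both reactions must go to completion.

Next comes the gel. The two digests have to be neighbors, with the undigested control on the Endo H side and the late chase sample on the PNGase F side. A fat band would swallow the gap, so I'll dilute until all are slim and similar.

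I'll read the controls first. Endo H should remove around 1–1.7 kDa, and PNGase F should land a shade lower. If repeat blots don't show that shade, I cannot answer the reviewer this way and must soften our wording. That could happen, since the precedent is one protein, judged by eye.

If the pair resolves, a chase band aligned with PNGase F supports our draft, and a slightly higher one suggests trimming.

Finally, I'll digest the chase sample itself with PNGase F. Any downward shift proves that glycan remained. An unmoved band might conceal a resistant GlcNAc or an unresolved loss. Our reply should also acknowledge that the enzyme's asparagine-to-aspartate change may affect mobility, and that identifying sugars needs mass spectrometry or NMR.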